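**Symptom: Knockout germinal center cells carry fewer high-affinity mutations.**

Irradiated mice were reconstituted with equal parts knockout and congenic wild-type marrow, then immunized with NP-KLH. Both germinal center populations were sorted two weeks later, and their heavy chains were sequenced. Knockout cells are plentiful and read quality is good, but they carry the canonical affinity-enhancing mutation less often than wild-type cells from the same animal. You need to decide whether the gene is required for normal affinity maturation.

Compare each population with its counterpart in wild-type:wild-type chimeras before diagnosing a knockout defect. Wild-type cells facing a strong competitor can become unusually enriched for high-affinity variants, making fairly normal knockout cells look impaired. Reduced access to T cell help may make their selection more stringent. That mechanism is unproven, and the evidence behind this advice comes from one receptor in mouse B cells, so test for the shift as follows.

1. **Build matched groups.** Make knockout:reference and wild-type-littermate:reference chimeras together. Keep the reference marrow, allotype arrangement, ratio, cell dose and immunization the same. Use similar group sizes, since the key comparisons carry between-animal noise.

2. **Score populations individually.** In every mouse, divide the number of sequences bearing the mutation by the number read from that population. A knockout-to-reference ratio hides which one changed.

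3. **Display four groups.** Show knockout cells (mean M), their partners (Rm), littermate cells (W) and their partners (Rw).

4. **Calculate three contrasts.** M − W measures the change in knockout cells under competition, Rm − Rw measures the change in their partners, and (M − Rm) − (W − Rw) is the corrected gap. Obtain confidence intervals using mice as replicates and experiments as blocks.

5. **Locate the difference.** A negative M − W supports a knockout deficit, whereas a positive Rm − Rw indicates a wild-type gain. Both can occur together. Either makes the corrected gap negative, so that figure establishes only relative performance.

6. **Verify the result.** W should resemble Rw, and a real partner shift should repeat across experiments. A nonsignificant shift does not establish stability. Its interval must rule out a meaningful portion of the gap.

7. **Follow up if needed.** Test whether a larger knockout fraction enlarges the shift, and whether the phenotype persists in unmixed chimeras.

If control chimeras are unavailable, report a lower mutation frequency relative to competing wild-type cells and make no claim of intrinsic impairment.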